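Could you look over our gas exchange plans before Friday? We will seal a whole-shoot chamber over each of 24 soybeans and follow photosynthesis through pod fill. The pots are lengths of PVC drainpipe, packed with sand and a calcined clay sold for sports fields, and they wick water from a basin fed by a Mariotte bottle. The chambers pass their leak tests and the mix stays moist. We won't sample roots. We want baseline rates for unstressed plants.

Make two changes before collecting that baseline.

First, repack every drainpipe with a polyethylene sleeve inside, open underneath for wicking. Although you need no roots, unlined PVC can give you stunted, shallow-rooted soybeans that would misrepresent unstressed plants. Support for this is limited and the reason is unsettled. Replicate pots with and without sleeves, scored for shoot mass and root depth, would test it in your rig.

Second, take a few soybeans through to maturity in that sports-field clay. A reliably moist mix can still spot leaves and kill plants early.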